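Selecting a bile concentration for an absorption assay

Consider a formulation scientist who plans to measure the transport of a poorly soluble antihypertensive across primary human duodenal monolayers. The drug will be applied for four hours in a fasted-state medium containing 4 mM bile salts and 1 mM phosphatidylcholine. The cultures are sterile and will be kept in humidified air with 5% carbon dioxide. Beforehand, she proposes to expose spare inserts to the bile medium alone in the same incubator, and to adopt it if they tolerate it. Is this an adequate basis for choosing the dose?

A tolerance test is informative when it reproduces the conditions of the final assay. Testing bile by itself can mislead when the finished model will include bacteria and an oxygen-poor apical compartment. In duodenal co-cultures of that kind, 4 mM bile alone is lethal to most cells and commensals alone disrupt the barrier, whereas the pair leaves the epithelium intact. The dose must then be judged with the bacteria present.

The absorption assay, however, uses sterile monolayers in air. Bile medium alone is exactly the background the cells will meet, and 4 mM is expected to be harmless at this oxygen level. Adding bacterial or hypoxic groups would contribute nothing to the choice.

The usual procedure therefore applies. Triplicate inserts receive either bile medium or bile-free medium for the full four hours, after which viability is assessed by live/dead staining and barrier integrity by Lucifer Yellow permeability. Any damage is a valid reason to lower the concentration. If the two groups agree, the scientist should adopt 4 mM and proceed to the transport measurements.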